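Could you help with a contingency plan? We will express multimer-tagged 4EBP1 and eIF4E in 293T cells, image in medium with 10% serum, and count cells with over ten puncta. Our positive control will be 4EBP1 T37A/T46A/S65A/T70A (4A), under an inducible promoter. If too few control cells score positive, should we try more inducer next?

Your control depends on a few edits having abolished a process. Such edits often leave a second route open, and an assay can magnify what gets through. In nanopore sequencing of cDNA, ends stripped of phosphate to prevent ligation probably still pick up adapters through their hydroxyls, and the yield collapses.

Your second route is probably phosphorylation elsewhere on 4EBP1. With serum keeping mTORC1 active, 4A could remain partly restrained, and you would blame expression for a low ceiling.

Indeed, 4A can gain puncta under mTORC1 inhibition at low, medium and high expression, so more inducer is unlikely to make it an always-on control or valid counter-screen. Experience differs among labs, so first compare vehicle with Torin1. Start at 50 nM for 12 hours and adjust using wild type, since 293T cells are less sensitive than U2OS. If 4A rises, change all its remaining serines and threonines to alanine, or try alanines across RAIP (residues 13–16). Then confirm that Torin1 adds nothing at matched fluorescence.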